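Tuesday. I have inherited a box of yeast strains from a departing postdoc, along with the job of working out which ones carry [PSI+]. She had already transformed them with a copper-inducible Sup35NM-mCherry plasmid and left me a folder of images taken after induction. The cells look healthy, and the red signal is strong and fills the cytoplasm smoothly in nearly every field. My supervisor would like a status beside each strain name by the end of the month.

First I must redo the imaging with Sup35NM-GFP, inducing known [PSI+] and [psi-][pin-] strains alongside with that same plasmid. Her pictures cannot settle this, since even [PSI+] cells usually look smooth with the mCherry fusion. The likely reason is that it gets cut into pieces that still glow but cannot enter aggregates, so the strong signal is no comfort. For now I will write "undetermined" beside each name. I will believe a smooth green result only if my positive shows clear foci that day. If it doesn't, I have no negatives to report.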